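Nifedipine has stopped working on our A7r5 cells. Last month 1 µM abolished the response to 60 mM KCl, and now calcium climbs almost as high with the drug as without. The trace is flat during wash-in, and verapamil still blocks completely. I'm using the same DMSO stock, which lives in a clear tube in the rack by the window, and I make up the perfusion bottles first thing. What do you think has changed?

Your nifedipine has almost certainly been degraded by light. Daylight converts it to a product with essentially no channel-blocking activity, and the complete block by verapamil shows that the cells and channels are fine.

1. Replace the stock, which is the main suspect. Make 10 mM in DMSO from powder, about 3.5 mg/ml, under dim light. Freeze single-use aliquots at −20 °C in amber or foil-wrapped tubes.

2. Protect the working solution, since even good drug can decay in a clear bottle over the morning. Dilute just before use, wrap the reservoir and tubing in foil, and flush out anything left standing in the line.

To confirm it, compare old and new stocks at 1 µM, both freshly diluted and shielded, with three to five minutes of wash-in before KCl. If only the new one blocks, the stock had gone. If both block, the loss was happening in the bottles.

Should neither work, close the excitation shutter during wash-in and keep the perfusion running, especially with Fura-2, whose UV excitation also destroys nifedipine. After that, try new powder, using verapamil in the meantime.

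Flag the nifedipine runs since your last complete block, because any weak or negative results may need repeating.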